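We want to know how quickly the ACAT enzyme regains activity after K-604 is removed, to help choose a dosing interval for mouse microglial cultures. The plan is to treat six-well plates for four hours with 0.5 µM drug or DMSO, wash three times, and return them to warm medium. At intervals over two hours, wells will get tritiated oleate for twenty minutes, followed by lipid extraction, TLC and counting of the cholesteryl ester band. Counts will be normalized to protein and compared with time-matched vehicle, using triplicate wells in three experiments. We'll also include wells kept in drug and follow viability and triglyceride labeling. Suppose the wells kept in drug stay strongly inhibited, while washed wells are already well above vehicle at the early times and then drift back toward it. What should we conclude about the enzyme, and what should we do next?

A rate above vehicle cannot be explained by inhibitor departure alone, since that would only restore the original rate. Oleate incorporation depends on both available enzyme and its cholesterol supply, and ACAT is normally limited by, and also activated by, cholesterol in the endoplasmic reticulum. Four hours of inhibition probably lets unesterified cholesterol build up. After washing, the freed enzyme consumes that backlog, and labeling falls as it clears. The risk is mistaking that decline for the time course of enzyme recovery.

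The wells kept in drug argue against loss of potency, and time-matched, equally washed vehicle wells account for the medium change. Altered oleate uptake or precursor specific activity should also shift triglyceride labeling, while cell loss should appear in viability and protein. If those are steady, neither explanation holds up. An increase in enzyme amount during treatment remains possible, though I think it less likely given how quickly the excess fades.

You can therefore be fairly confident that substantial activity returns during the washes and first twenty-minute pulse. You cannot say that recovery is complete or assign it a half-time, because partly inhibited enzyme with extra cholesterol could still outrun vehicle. What measurement would give treated and vehicle enzyme the same cholesterol supply? Solubilizing the cells and assaying them in mixed micelles with excess cholesterol should swamp whatever accumulated during treatment. Dilution might also release residual K-604 and mimic recovery, but that can be tested. Cells harvested without washout should remain strongly inhibited after the same preparation. If they do not, the assay cannot be used to time recovery.

I would repeat the treatment and harvest drug and vehicle wells before washing and at 15, 30, 60, 90 and 120 minutes afterward. Lyse them in CHAPS, add the lysate to cholesterol-rich micelles, and measure ester formation from labeled oleoyl-CoA under conditions linear with time and protein. Express activity per milligram as a percentage of time-matched vehicle. Provided the unwashed control holds, the climb toward vehicle is the recovery curve to use in planning doses. Until then, report only a rebound in cellular esterification that is probably driven by substrate.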